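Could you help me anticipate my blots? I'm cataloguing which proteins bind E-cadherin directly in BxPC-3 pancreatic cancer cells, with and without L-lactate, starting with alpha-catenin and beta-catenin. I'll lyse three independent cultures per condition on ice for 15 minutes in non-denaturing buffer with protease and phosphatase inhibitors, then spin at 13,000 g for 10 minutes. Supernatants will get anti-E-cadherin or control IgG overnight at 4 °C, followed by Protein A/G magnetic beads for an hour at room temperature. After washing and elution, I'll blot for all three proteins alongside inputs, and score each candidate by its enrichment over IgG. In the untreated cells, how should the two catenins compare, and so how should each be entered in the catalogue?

Both catenins should appear in the E-cadherin precipitate, clearly enriched over IgG, and the obvious reading would be to enter both as direct binders.

However, non-denaturing lysis preserves whole complexes, so the antibody also recovers proteins attached through an intermediate. Beta-catenin binds the cytoplasmic tail of E-cadherin directly, whereas alpha-catenin binds beta-catenin, or its relative plakoglobin, and comes down through that bridge. Alpha-catenin may be recovered somewhat less efficiently, but band strength also depends on the antibodies and on losses during washing. Neither enrichment nor agreement across three cultures distinguishes direct from indirect binding.

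Expect two positives, then, but do not enter both as direct. List beta-catenin as "co-precipitates; direct binder on established structural and biochemical grounds" and alpha-catenin as "co-precipitates; indirectly associated through beta-catenin or plakoglobin". For new candidates, with or without lactate, this assay supports only "associated with E-cadherin". Calling one direct would require a test such as binding between the purified candidate and the purified E-cadherin tail.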